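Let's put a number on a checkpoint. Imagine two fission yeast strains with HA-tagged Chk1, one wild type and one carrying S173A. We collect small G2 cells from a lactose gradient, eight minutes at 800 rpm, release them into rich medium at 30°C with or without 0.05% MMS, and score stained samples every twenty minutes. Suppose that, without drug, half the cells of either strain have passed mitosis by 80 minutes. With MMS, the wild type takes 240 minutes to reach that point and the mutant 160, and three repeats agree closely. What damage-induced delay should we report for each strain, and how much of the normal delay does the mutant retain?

Your comparison subtracts each strain's untreated time from its MMS time, so what matters is whether anything besides the checkpoint survives that subtraction.

The lactose gradient could impose some osmotic or nutritional stress, and a shared recovery lag would cancel. An interaction between that stress and MMS would not necessarily cancel, particularly if the mutant responded differently. However, it would have to contribute 80 minutes in one strain alone to explain your gap. The spin is brief and gentle, both strains return to rich medium, and their identical untreated timing gives no sign of different recovery or starting position in G2. An effect that large is unlikely. The HA tag might also affect Chk1 slightly, but both strains carry it, so tagged wild type is the right reference.

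Sampling every twenty minutes limits each interpolated midpoint to roughly ten minutes' precision. That could move the retained fraction by around ten percentage points, but could not make the mutant look normal or wholly defective.

Report a delay of 160 minutes for wild type (240 − 80) and 80 minutes for S173A (160 − 80). The mutant retains about 50% of the normal delay in 0.05% MMS, which is a partial checkpoint defect.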